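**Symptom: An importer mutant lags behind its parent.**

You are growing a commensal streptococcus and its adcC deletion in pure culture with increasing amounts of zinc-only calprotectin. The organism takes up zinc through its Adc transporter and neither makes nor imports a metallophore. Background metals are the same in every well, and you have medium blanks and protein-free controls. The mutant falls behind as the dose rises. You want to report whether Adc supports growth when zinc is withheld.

**Assessment.** The ordinary reading applies, and the lag indicates that Adc supports growth under zinc restriction.

Zinc-only calprotectin can mislead when a bacterium has a broad-spectrum metallophore as a second route to zinc. In such cells, the metals that the variant fails to bind appear to compromise that route, making the direct importer look more necessary than it is against wild-type protein. Your organism uses no metallophore, so it has no such route to disturb. The variant also suits your question, which concerns withholding zinc.

**Action**

1. Subtract the medium blanks from the readings you already have.
2. Divide each strain's density at each dose by its protein-free density, and call the result R.
3. Tabulate the defect as 1 − R(mutant)/R(parent), with its spread across independent cultures.
4. Confirm that the doses take the parent from full growth to marked inhibition, and treat ratios near the blank cautiously.

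Report the defect as Adc's contribution to zinc-limited growth, naming the protein and medium. This conclusion requires no additional protein series.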